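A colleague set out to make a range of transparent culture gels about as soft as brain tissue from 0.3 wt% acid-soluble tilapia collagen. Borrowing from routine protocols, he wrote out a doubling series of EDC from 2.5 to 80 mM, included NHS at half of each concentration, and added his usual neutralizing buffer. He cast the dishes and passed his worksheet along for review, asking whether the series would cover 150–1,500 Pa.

The NHS stands at half the EDC concentration, a proportion at which this collagen's stiffness is hard to tune predictably. He should recast with NHS at one tenth of EDC. His three lowest doses should also go, since stable gels need more than 10 mM. A series from 22 to 100 mM should rise steadily across his target range, with a plateau beyond it. He should skip neutralization, which favors turbid fibrils. Because this guidance comes from just one laboratory, he should confirm it by rheometry at 22, 50 and 100 mM.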